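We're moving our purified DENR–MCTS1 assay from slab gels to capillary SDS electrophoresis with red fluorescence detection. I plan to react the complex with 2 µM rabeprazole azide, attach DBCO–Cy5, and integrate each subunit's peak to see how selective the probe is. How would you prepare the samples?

Have at least 1 mM N-ethylmaleimide present during a 10-minute, room-temperature labelling, then click and separate without reductant. This thiol blocker looks like a competitor, yet DENR's zinc site still takes the probe. Omitting it leaves DENR faint and MCTS1 labelled, which would distort your ratio. The stronger, cleaner DENR signal rests on inspection of gels, so confirm it in your capillary. Also try blocking immediately after labelling, since either order could prove better, and include dye-only blanks. Choose co-addition if its DENR peak is larger and cleaner. Otherwise, block immediately afterwards.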